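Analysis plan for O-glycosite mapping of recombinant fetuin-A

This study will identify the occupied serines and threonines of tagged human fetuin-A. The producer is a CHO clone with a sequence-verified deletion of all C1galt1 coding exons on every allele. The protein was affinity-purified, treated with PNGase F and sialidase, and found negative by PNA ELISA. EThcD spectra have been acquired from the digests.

Residual core 1 is a concern when only the chaperone COSMC is disrupted, even in PNA-negative material. Laboratories disagree on its occurrence, so anyone adapting this plan to such cells should check by including Hex1HexNAc1. Our clone lacks the synthase gene itself, leaving no enzyme that could fold without the chaperone.

We will therefore use the standard search, with HexNAc (+203.0794 Da) on serine and threonine as the sole variable O-glycan. Matches will undergo routine spectral verification, and sites will be reported as localized only where electron-transfer fragments resolve them.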